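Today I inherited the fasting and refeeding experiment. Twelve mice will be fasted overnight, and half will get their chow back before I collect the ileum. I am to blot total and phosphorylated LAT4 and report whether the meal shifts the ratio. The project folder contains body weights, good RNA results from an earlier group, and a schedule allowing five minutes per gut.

Five minutes would mean scraping and freezing. That suits RNA, but I could lose LAT4, probably to digestive proteases reaching torn cells. I need clean, whole villi before I lyse anything, and phosphorylation changes should still show after the delay.

I'll open and wipe each ileum, wash it three times, and rotate it for half an hour in calcium- and magnesium-free PBS with 2 mM EDTA. Then I'll shake villi loose in fresh buffer and spin them down. Everything stays cold, with protease and phosphatase inhibitors. First I'll check a practice blot for fragments.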